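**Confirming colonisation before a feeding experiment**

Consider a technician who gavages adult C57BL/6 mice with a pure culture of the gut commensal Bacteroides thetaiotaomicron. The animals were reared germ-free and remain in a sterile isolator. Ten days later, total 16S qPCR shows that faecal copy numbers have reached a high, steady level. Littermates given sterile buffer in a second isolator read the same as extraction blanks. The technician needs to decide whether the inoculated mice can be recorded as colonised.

Total bacterial load is misleading when something other than the inoculum can supply it. This happens in conventional mice after antibiotics, where surviving residents can restore normal counts within about four days without any transfer. A failed transplant and a successful one may then give the same reading. Distinguishing them requires sequencing for donor and native variants, with an antibiotics-only group for comparison.

These animals, however, began germ-free. They have no residents to rebound, and a single strain has no community composition still to settle. The buffer controls show that reagents and dead bacteria in the feed do not account for the signal. Ten days is also far longer than the dose would take simply to pass through the gut.

The ordinary reading is therefore correct. Convert the qPCR values to copies per gram of faeces using the standard curve, dilution factors and pellet mass. Confirm that each mouse lies well above background, and maintain the isolator's routine contamination checks. Then record the mice as colonised and begin the feeding experiment.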